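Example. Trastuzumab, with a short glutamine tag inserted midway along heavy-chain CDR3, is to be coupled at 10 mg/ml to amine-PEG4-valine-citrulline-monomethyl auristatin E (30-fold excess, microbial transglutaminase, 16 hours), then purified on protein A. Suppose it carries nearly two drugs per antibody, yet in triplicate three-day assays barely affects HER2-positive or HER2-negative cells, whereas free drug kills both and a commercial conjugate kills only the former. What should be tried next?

Let's start with what the controls tell us. The cells respond to auristatin, the positive line can take up and process a HER2 conjugate, and our antibody is loaded. So we are losing either delivery or release.

Now look at where we put the tag. Heavy-chain CDR3 is central to trastuzumab's contact with HER2. Inserting residues midway probably distorts that loop, and transglutaminase then hangs a bulky linker and drug on it. Two drugs per antibody means both arms are affected. Protein A binds the Fc, so it would recover a nonbinding conjugate perfectly well.

Could handling be responsible? Transglutaminase can crosslink antibodies, and hydrophobic drug plus acid elution can aggregate them, but we would have to lose nearly all the functional material, which is unlikely. Release would also suffer if the linker truly lacks the usual self-immolative PABC spacer, so we should check its structure, though the name is probably shorthand.

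Our likeliest explanation is lost HER2 binding. We should move the tag to the heavy- or light-chain C terminus, restore CDR3, and repeat the coupling, confirming binding before testing killing. Meanwhile, comparing parental trastuzumab, unconjugated tagged antibody and conjugate on HER2-positive cells will show whether the insertion or the payload did the damage.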